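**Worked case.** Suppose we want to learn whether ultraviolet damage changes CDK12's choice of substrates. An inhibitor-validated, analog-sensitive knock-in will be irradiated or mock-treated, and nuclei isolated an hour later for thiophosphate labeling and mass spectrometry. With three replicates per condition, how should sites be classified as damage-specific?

**Solution.** The classification treats absence as information, although the system has been tested only for inhibition and never for signal yield. When a reaction makes barely detectable product, real targets drift above and below the detection limit.

Native CDK12-AS can label nuclei this weakly, probably because the kinase is scarce or its sites are already phosphorylated. A site used in both conditions could then appear in just one and be called damage-specific.

Establish adequate labeling before sorting sites. Unless the knock-in already gives strong specific signal and known substrates, express extra tagged CDK12-AS in it, confirming expression by immunoblot and cyclin K binding by immunoprecipitation. Split that culture between treatments. Require a site in all three replicates and no negative control, and regard condition-specific sites as candidates. Begin the comparison only once the mock samples recover the polymerase II C-terminal domain, sought in its noncanonical repeats.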